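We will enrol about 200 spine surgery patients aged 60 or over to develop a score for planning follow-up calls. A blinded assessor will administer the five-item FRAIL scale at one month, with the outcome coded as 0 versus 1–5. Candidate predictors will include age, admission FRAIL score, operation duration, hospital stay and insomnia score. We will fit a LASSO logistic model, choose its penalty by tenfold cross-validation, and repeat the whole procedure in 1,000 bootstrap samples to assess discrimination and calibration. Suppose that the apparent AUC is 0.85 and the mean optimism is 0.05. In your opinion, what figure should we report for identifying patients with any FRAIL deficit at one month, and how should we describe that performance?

The bootstrap estimates how much the model flatters itself on its development data. Because penalty selection and fitting are repeated in every resample, the optimism covers both, and the correction is 0.85 minus 0.05, or 0.80. What remains is whether the outcome matches the claim.

One concern is that pooling pre-frail and frail patients could produce an association that would not hold across the usual three categories. A patient who only feels tired counts the same as one with four deficits, so the score might separate robust patients from the rest while ranking severity poorly. That would matter for a claim about frailty defined as 3–5. Here the stated target is any deficit, which is exactly what 0 versus 1–5 encodes, so the pooling does not bias this AUC.

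A second concern is the patient's state when assessed. After anaesthesia, days of reduced mobility and the return home, an older person at one month may still sleep badly, avoid stairs and struggle to walk far. Some deficits will reflect temporary recovery, while others, such as multiple illnesses, carry over from admission. Both are real deficits at the time of interest and relevant to planning calls. Admission FRAIL may supply much of the discrimination, but it is a legitimate predictor because it is known beforehand, as is hospital stay if the score is calculated at discharge.

The figure to report is an optimism-corrected AUC of 0.80, described as good discrimination on internal validation for any FRAIL deficit one month after spine surgery. A randomly chosen patient with a deficit would receive a higher predicted risk than one without about 80% of the time. The apparent 0.85, a confidence interval and the corrected calibration should accompany it, with performance in other hospitals still to be established.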